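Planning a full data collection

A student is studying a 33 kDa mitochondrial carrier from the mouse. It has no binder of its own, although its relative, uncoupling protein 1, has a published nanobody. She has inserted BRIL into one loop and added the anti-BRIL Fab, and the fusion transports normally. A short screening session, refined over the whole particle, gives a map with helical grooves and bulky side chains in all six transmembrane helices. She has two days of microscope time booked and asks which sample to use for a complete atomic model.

When particles are aligned mainly on a bound fiducial, the target can be only as sharp as its attachment is rigid. Trouble arises when BRIL junctions bend, as they can even when predicted to form continuous helices. The Fab then looks crisp while the membrane protein smears. In that event, it is worth grafting in a relative's nanobody-binding loop and enlarging the nanobody with a universal Fab.

Here, however, the screening map already shows side chains throughout the carrier itself. That detail would have been averaged away if the carrier were swinging appreciably against the Fab. Her junctions are rigid enough, and a graft would cost new constructs and fresh validation without fixing anything.

She should collect on the BRIL complex, using the same grid conditions. She can then classify and refine as usual, apply a local mask around the carrier if it helps, and build the model into the density. As with any fusion, she should report the insertion site as engineered and draw no conclusions about the native shape of that loop.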